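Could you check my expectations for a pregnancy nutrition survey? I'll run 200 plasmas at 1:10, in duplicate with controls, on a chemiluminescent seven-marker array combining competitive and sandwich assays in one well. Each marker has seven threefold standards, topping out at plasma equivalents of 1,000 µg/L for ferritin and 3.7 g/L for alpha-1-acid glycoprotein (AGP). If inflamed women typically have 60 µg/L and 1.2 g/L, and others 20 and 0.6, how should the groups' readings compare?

I first wonder whether one dilution can suit both markers, since AGP is over ten thousand times more abundant by mass. Each has its own curve, though, and seven threefold standards span 729-fold. That gives about 1.4 to 1,000 µg/L for ferritin and 0.005 to 3.7 g/L for AGP, already in plasma equivalents.

Ferritin at 20 and 60 µg/L sits near the middle of its curve. AGP at 0.6 and 1.2 g/L sits higher, but would have to rise about sixfold and threefold, respectively, to leave the range. I'd expect only occasional extreme samples to need repeating.

I also consider signal direction. In a competitive assay, the usual format for something as abundant as AGP, more analyte gives less light. The calibration curve accounts for that, so reported concentrations won't be reversed.

I expect the inflamed group to read about three times higher for ferritin, at 60 versus 20 µg/L, and twice as high for AGP, at 1.2 versus 0.6 g/L. Because inflammation itself raises ferritin, I wouldn't take that difference as evidence of better iron stores.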